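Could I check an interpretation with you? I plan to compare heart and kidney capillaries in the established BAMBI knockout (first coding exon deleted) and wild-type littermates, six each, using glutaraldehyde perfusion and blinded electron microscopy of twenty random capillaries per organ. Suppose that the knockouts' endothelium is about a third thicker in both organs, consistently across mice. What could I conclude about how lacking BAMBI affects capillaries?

Perfusion fixes capillaries open, and blinded, random sampling makes thickness comparable between littermates, with each mouse counting as one replicate. Deleting the first coding exon removes BAMBI's normal start and signal peptide. Could a second start site leave some transcript? Possibly, but its product would be unlikely to reach the membrane, and any surviving function should soften the phenotype. That would matter much more if you had found no difference.

So I'd conclude that lacking BAMBI makes capillary endothelium about a third thicker in both heart and kidney. BAMBI is needed, directly or indirectly, to keep that lining normally thin in two quite different vascular beds.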